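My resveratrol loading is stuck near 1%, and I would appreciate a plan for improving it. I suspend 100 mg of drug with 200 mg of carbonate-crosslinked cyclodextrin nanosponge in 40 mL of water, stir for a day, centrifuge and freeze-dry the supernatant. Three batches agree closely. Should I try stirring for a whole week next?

Loading appears to depend mostly on how much drug is dissolved, and water dissolves little resveratrol however long you stir. Switching to ethanol and keeping the solid can improve it about tenfold, despite weaker cavity binding.

Confirm that your polymer remains a filterable powder in absolute ethanol. Stir it at 5 mg/mL in fully dissolved 10 mg/mL resveratrol for 48 hours, in darkness at room temperature. Filter, dry for three days at 25 °C, then extract and assay. Support across drugs is thin, so include identically filtered water and 50% ethanol batches, and check for surface crystals.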